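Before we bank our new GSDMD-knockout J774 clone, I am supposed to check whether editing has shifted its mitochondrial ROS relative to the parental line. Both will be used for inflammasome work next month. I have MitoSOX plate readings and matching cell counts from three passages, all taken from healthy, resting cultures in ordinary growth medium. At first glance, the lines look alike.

A straightforward comparison will do: I will subtract blanks, adjust for cell number, and compare the lines across passages. Well totals become deceptive when pyroptosis removes parental cells and spares the knockout. That is when I would add a parallel set with 5 mM glycine, to stop lysis with the pores still open, and check for equal lactate dehydrogenase release. These cultures were resting, so there was no pyroptotic loss to hide a difference. If the adjusted values agree, I will record similar baseline ROS and bank the clone.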